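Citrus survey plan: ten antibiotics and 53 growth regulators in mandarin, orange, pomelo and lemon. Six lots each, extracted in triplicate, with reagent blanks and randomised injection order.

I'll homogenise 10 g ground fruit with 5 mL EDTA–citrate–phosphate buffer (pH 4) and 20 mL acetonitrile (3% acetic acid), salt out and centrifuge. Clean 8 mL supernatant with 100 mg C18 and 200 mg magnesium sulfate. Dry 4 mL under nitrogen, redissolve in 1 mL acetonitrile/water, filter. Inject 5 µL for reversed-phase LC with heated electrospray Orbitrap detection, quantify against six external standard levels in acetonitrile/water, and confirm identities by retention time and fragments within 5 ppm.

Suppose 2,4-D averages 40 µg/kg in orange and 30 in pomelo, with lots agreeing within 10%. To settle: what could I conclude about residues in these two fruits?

Let's work out what reaches the electrospray. Ten grams into 20 mL of acetonitrile, concentrated fourfold, gives about 2 g of fruit per mL. A 5 µL injection therefore represents 10 mg of fruit, carrying 0.4 or 0.3 ng of 2,4-D. Citrus flavonoids, limonoids and coumarins occur at roughly tens to thousands of mg/kg, so the same injection could carry micrograms of them. Our 100 mg of C18 removes waxes and oils, but retains these moderately polar compounds poorly from acetonitrile.

We thus have perhaps a thousandfold or greater excess of material, and whatever part co-elutes competes for limited charge and droplet surface. Our solvent standards face no such competition. Would suppression cancel between fruits? We have no reason to expect that, since orange is rich in hesperidin and polymethoxyflavones, while pomelo has abundant naringin, furanocoumarins and a different proportion of peel.

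Now we size it. If both fruits contained 50 µg/kg, suppression of 20% in orange and 40% in pomelo would give exactly 40 and 30. Differences that large are quite plausible in concentrated citrus extracts. Agreement among lots doesn't help, because each species brings its characteristic matrix every time. Reagent blanks lack that matrix, and accurate mass cannot recover ions that never formed.

Extraction loss could also differ, but acidified acetonitrile with salting out extracts 2,4-D well, and there is no amine sorbent to trap it. We expect that error to be smaller.

We can conclude that 2,4-D is present in both fruits, probably at tens of µg/kg, but not that orange contains more. The true levels could be equal or reversed. To settle it, we should add isotope-labelled 2,4-D before extraction, or use standard additions or separate matrix-matched curves for each fruit with spiked recoveries. The other analytes need their own matrix checks too.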